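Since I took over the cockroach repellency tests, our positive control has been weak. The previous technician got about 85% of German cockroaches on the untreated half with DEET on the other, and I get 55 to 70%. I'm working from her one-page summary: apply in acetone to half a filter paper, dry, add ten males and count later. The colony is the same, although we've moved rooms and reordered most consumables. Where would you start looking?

I'd start with how the paper is treated, since the summary omits the details that matter most.

1. DEET may be wicking across the midline. Cut the paper first, treat the halves separately (acetone alone on the control), dry for a fixed 15 minutes and tape them together underneath.
2. The dose or materials may differ. Try fresh DEET at 0.2, 0.5 and 1 mg/cm² on her original paper grade.
3. You may be counting before they settle. Use ventilated dishes and count at 30 minutes and 1, 2 and 4 hours.
4. Light or draughts in the new room may favour one side. Acetone-only dishes should average 50:50. If they don't, shield them, and always alternate orientation.

One day comparing cut and uncut papers across those doses, with blanks, should separate these. If repellency stays weak, check her raw notebooks and try the old room.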